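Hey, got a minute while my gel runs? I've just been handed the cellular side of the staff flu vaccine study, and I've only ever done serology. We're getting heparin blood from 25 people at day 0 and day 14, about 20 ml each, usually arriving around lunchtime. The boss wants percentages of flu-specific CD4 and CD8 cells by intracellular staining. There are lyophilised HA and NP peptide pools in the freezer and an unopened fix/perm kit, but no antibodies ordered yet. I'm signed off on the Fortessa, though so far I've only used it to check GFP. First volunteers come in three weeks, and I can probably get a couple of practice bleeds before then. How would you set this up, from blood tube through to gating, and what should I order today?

I'd freeze the PBMCs and run each person's two visits together, which reduces variation and suits lunchtime deliveries. Separate on Ficoll that afternoon, expecting 20 to 30 million cells. Freeze 10 million per vial in FBS with 10% DMSO, in a controlled-rate container at minus 80, then transfer to liquid nitrogen.

Today, check your Fortessa's lasers and order a fixable near-IR viability dye, CD3 FITC, CD4 PerCP-Cy5.5, CD8 BV510, IFN-γ APC, IL-2 PE and TNF BV421. You'll also need compensation beads, brefeldin A, anti-CD28/CD49d, PMA/ionomycin, Ficoll, DMSO, RPMI, FBS, cryovials and U-bottom plates. Check that the fix/perm kit is in date and suits cytokines. Dissolve the peptides in DMSO as their datasheet directs and freeze single-use aliquots.

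Thaw and rest the cells overnight, then plate 1 to 2 million per well in 200 µl for DMSO, HA, NP and PMA/ionomycin. Use 1 to 2 µg/ml per peptide and 1 µg/ml of each costimulatory antibody, with DMSO matched and below 0.5%. Stimulate for six hours at 37°C, adding brefeldin at 5 to 10 µg/ml after two. You can then refrigerate the plate overnight. Stain for viability in PBS, then CD4 and CD8, fix and permeabilise, and stain for CD3 and cytokines.

Gate on time, singlets, live cells, lymphocytes, CD3, then CD4 or CD8, keeping gates generous because responders dim these markers. Set cytokine gates using the DMSO well and subtract its background. Collect the whole well, as responses are often around 0.1% or less. Inactivated vaccines mainly boost CD4 cells, so flat CD8 results wouldn't mean failure. Do check that your HA pool matches the vaccine strains.

Use the first practice bleed to titrate antibodies on stimulated cells, and book someone from the flow facility to help with compensation and fluorescence-minus-one controls. Use the second for a full rehearsal from frozen, saving spare vials as run controls. Only the freezing has to be ready in three weeks.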